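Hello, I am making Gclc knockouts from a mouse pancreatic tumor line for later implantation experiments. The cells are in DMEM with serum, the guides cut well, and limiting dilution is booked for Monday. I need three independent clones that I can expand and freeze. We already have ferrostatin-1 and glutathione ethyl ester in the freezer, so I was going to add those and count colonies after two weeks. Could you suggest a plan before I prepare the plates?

I would change the medium. Pancreatic cancer cells lacking GCLC die mostly through apoptosis, so ferrostatin-1 probably addresses the wrong death, and your ester may never restore their glutathione. Dissolve plain reduced glutathione fresh, add it to 3 mM, and include 100 µM β-mercaptoethanol from dilution onward. Keep both, since glutathione by itself looks adequate at four days yet yields scarcely any colonies. The evidence is narrow and labs disagree, so test your mouse knockouts: seed 1,000–3,000 per 60 mm dish in each candidate medium and compare colonies on days 10 and 17.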